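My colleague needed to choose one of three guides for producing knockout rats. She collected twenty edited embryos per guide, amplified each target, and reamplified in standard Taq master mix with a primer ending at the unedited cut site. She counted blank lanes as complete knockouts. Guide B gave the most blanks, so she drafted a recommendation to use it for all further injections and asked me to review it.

This ranking could favour the wrong guide. Taq at 1.5 mM MgCl₂ can amplify small indels from a wild-type primer, so an excellent guide that mostly makes one-base insertions may yield few blanks. Each guide's primer pair needs its own calibration before the counts can be compared.

She should first confirm a 400–500 bp outer product for every embryo. Without one, reaction failure and a large deletion are indistinguishable. Each inner primer should cover 20 bases of the target, finishing immediately before the PAM or on its first base, with a Tm-matched partner 150–200 bp downstream.

The decisive work is testing temperature and magnesium on wild type and sequenced mutants, including single-base indels. An annealing gradient in her master mix should include Tm +4 °C. That may be sufficient with 16–30 cycles, although it works for some labs and not others, so she must check.

Alongside it, she should prepare 25 µl reactions containing magnesium-free buffer (10 mM Tris pH 8.3, 50 mM KCl), 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng outer product, with MgCl₂ at 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 or 1.5 mM. Carryover and dNTPs must stay fixed because they shift free magnesium. The program is 95 °C for 1 minute, followed by 40–45 cycles of 15 seconds at 95 °C, 10 seconds near or above Tm and 40 seconds at 72 °C.

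She wants a concentration just above wild-type dropout, typically 0.8–1.0 mM, giving three positive wild-type repeats and empty mutant lanes. If that window is impractically tight, a mismatch-discriminating Taq may help. Mixing wild type into mutant template will show whether she detects about 1%.

She can then retest the embryos under standard and selective conditions with wild-type controls, verifying performance on such scarce DNA. Selective blanks need sequencing, since in-frame alleles may still function, and edits missing the five bases before the PAM may go uncounted. I would rank the guides by the fraction of interpretable embryos confirmed to carry only disruptive alleles.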